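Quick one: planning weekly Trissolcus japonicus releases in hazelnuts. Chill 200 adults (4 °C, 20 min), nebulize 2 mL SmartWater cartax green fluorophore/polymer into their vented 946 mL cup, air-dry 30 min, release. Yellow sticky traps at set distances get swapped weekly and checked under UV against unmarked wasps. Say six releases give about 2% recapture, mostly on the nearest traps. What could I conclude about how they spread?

Six releases of 200 at 2% give you about 24 wasps, so it matters what else could concentrate that small catch near the release point.

I would first consider whether handling grounds them. Twenty minutes at 4 °C should cause only reversible torpor, though a cold cup can collect condensation. The carrier wets the wings, and the polymer that holds the fluorophore could also stick wings down or coat antennae. To explain your pattern, that would have to disable a substantial share of the wasps. It could happen if they lay in pooled liquid, but a fine mist mostly lands on the walls or leaves through the vents, depositing specks on the insects. Thirty minutes of drying also lets them rewarm and is too short for serious desiccation in shade. I would expect them to fly essentially normally, and counting those left in the cup will reveal a batch that got too wet.

The traps matter more. Yellow cards attract over a short range, and wasps become diluted as they move outward. Even if every wasp flew straight out of the plot, a card at 50 m would intercept roughly a tenth as many as one at 5 m. That is enough to put most catches on the nearest traps without most wasps settling there. Also, a durable mark in one colour cannot distinguish this week's wasps from earlier ones, so catches after the second release have uncertain travel times.

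You could conclude that released wasps were detected mainly near the release point and that some travelled at least as far as the farthest positive trap. That is consistent with local spread, and I would not attribute it to the marking. Report catch per trap-week at each distance. These 24 or so captures will not establish a spread rate, a maximum range or where the other 98% went.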